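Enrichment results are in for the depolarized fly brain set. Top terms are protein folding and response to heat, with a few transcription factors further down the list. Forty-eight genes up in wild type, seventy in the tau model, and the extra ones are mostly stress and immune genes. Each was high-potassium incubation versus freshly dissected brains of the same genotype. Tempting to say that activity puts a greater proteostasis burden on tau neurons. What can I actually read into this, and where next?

You can say that the whole procedure induces stress genes, but not yet that activity does. Comparing against fresh brains mixes depolarization with injury, incubation and any osmotic shock. If you harvested at an hour or less, your short, stress-heavy lists may also be missing much of the activity response, which builds slowly in potassium-treated fly brains. Nor does 70 versus 48 establish a genotype difference, since similar responses can fall either side of a cutoff, and the immune signal could be glial.

First, test the genotype by treatment interaction in your existing data, plot the two sets of fold changes against each other, and use brain-expressed genes as the enrichment background. Weak hr38 and sr would fit an early harvest.

Then run both genotypes fresh, in time-matched saline and in osmotically matched high potassium for 90 minutes (ideally also 60 and 120, as the peak is uncertain), with four replicates, measuring hr38, Hsp70 and a few tau-only hits by qPCR. If tau brains respond more to potassium relative to saline, confirm with optogenetics in vivo and measure insoluble ubiquitinated protein or Ref(2)P.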